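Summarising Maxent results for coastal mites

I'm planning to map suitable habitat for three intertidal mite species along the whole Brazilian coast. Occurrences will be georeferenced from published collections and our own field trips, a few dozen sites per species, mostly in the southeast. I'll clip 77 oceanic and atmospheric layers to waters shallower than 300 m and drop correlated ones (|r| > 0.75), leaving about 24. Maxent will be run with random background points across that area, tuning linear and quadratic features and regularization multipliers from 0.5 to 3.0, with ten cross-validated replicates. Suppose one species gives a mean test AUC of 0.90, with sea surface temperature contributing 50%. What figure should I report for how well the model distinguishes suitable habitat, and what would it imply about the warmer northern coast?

Your records come mostly from the southeast, while your background points cover the whole Brazilian shelf. Maxent learns whatever separates those two sets, including where people collected. This would matter less if effort were unrelated to the predictors, but the southeast is several degrees cooler than the north, so temperature is an excellent marker of the sampled region. A mite living along the entire coast could produce both of your numbers.

The background also extends to 300 m depth, so the model earns easy credit for separating shores from offshore water. Random cross-validation exposes neither problem, because the test records share the training records' bias.

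You therefore have no reliable figure yet for discrimination of suitable habitat. Report 0.90 only as the cross-validated AUC for separating your records from random background, and say that it is probably optimistic by an unknown amount. The 50% contribution does not establish a thermal limit, and low predicted suitability in the north would not show that it is too warm for the mites.

Refit with background restricted to the shoreline and matched to collecting effort, ideally using sites where other intertidal mites or meiofauna were sampled. Thin clustered records, evaluate with spatial blocks, and report that AUC with its spread. Mark northern areas outside the sampled temperature range as extrapolation. Finding out whether the species lives there will take comparable searches on northern shores.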